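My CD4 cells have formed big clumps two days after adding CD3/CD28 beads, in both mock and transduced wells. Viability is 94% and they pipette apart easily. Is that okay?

Yes, that's just what well-activated T cells look like on day 2. They gather around the beads and upregulate adhesion molecules, so big, loose clumps are expected. With 94% viability and the same appearance in the mock wells, there's no sign of vector toxicity.

They should start dividing quickly now, so over the next few days:

- Keep them at about 0.5 to 1 million cells per mL, adding fresh medium with your usual IL-2 every two days, or sooner if it yellows.
- Resuspend gently before counting or splitting, and otherwise leave the clumps alone.
- Pipette thoroughly before putting them on the magnet, since cells still attached to beads get discarded with them.

The clumps usually loosen as activation subsides or once the beads are out.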